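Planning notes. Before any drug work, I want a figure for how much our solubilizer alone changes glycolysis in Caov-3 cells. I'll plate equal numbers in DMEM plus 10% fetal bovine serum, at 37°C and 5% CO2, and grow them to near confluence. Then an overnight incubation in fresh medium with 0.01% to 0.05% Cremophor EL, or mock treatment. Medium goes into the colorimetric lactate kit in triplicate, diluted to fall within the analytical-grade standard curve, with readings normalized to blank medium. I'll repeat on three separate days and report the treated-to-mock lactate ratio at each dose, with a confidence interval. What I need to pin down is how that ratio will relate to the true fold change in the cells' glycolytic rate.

Following the carbon, glucose becomes pyruvate, some is oxidised or used for biosynthesis, and in cultured cancer cells much leaves as lactate. The medium's volume dwarfs the cells', so little lactate stays behind when you sample. Glutamine contributes a little, and reuptake should be minor while glucose remains plentiful, as it normally does overnight in fresh DMEM.

Cremophor could distort this by making cells leaky or changing their number. However, it is a mild nonionic surfactant, and 0.01 to 0.05% in 10% serum is unlikely to cause much lysis. Even releasing the entire intracellular lactate pool would add little to a night's export. To fake a 20% change, the living population would have to differ by about 20% averaged over the incubation, which is unlikely in equally plated, nearly confluent cultures. An endpoint viable count would readily confirm that.

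Serum also brings lactate, roughly 1 to 2 mM in complete medium, which would pull the ratio towards one if left in. Your medium blank handles this, provided it contains the same serum and you subtract it. Dilution into the standard curve then keeps the signal proportional and reduces the surfactant reaching the kit.

Your blank-subtracted treated-to-mock ratio should therefore approximate the true fold change in glycolytic lactate production, averaged over the night. A ratio of 1.3 means about 30% more flux to lactate, with no further correction factor needed. The plan is sound for that purpose.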